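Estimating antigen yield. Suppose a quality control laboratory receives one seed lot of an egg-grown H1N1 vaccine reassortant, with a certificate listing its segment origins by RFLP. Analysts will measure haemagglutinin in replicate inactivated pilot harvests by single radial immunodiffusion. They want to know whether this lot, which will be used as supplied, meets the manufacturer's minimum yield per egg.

Measure the lot as it stands and compare its yield with the specification. Sequencing and comparison of verified clones become necessary when a trait is to be credited to a particular segment, because such reassortants nearly always carry amino acid changes and occasionally contain both parents' versions of a segment. Here the conclusion concerns only the lot that will be used, and whatever it contains already contributes to the measured yield. Calculate the mean and its uncertainty from the replicate harvests, and pass the lot on yield if it meets the stated minimum.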